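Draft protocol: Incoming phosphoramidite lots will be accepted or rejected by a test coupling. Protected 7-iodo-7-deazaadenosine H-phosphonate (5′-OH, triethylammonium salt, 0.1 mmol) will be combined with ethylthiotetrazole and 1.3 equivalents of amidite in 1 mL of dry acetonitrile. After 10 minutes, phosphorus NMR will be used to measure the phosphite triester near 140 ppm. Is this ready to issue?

Comments: The test borrows a coupling but leaves behind the deprotection that ordinarily feeds it. A reaction lifted out of its sequence can lose conditions that the earlier step quietly supplied. Here that includes solubility: the isolated salt barely dissolves in acetonitrile, so a weak triester signal could condemn a good lot. Changing activator won't cure this. Retain the acid and pyridine treatment even for this trityl-free substrate, which then dissolves better and needs no added activator.

1. Dissolve the salt in 1.2 mL of dichloromethane. Add 18 µL of water and 1.2 mL of 6% dichloroacetic acid in dichloromethane.
2. After 10 minutes, add 18 equivalents of pyridine.
3. Evaporate, then co-evaporate three times with anhydrous acetonitrile. Do not wash.
4. Confirm dissolution in 0.25 mL of acetonitrile.
5. Add amidite solution to reach 1 mL, omitting ethylthiotetrazole, and record the spectrum after 10 minutes.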